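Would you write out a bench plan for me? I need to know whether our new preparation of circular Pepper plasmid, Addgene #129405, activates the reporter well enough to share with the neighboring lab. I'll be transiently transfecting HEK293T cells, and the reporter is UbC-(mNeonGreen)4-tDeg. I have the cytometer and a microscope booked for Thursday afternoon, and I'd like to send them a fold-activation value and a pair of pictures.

The standard comparison with and without Pepper will do the job. Background becomes a problem in transiently transfected HEK293T cells when EFS drives this reporter, since the cells are then bright without the RNA and activate only about twofold. Yours is driven by UbC, which is nearly dark in this very system, so use the plasmid as it is.

1. On Tuesday morning, seed six wells of a 24-well plate for cytometry. For the pictures, seed 14 mm coverslips at 1 × 10^5 cells each.
2. On Wednesday morning, 24 h after seeding, prepare the transfections in Opti-MEM, using 500 ng of each plasmid and 1.5 µL Lipofectamine 3000 per well. Give three wells the reporter plus your new Pepper preparation, and give the other three the reporter alone. Transfect the coverslips with the same two conditions.
3. Change the medium 5 h later, and return the cells to the incubator for another 24 h.
4. On Thursday afternoon, trypsinize the cytometry wells, wash the cells, and resuspend them in cold PBS.
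5. Read each sample in the FITC channel (525/40), and record its mean fluorescence.
6. Average the three wells in each condition. Divide the average with Pepper by the average without it to obtain the fold activation.
7. Photograph the coverslips from both conditions with the same exposure, and display them on the same intensity scale.

You can read the ratio in the ordinary way, as the reporter's response to the RNA. With a working Pepper preparation, expect roughly tenfold activation, with clearly green cells in one picture and a nearly dark field in the other. When you see that, send the neighboring lab the plasmid along with the ratio and the two images.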